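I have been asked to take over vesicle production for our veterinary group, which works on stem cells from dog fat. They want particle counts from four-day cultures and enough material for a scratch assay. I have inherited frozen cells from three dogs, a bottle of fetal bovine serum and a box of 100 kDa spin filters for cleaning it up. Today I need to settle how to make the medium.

A rushed result could label these cells poor producers when I had simply underfed them. Those filters strip most serum protein, including growth factors. Even 10% serum might not restore growth, and viability might never warn me.

I'll precipitate instead, expecting comparable particle removal with around four times the protein left. I'll stir 5 mL of sterile 50% w/v polyethylene glycol 6000 into 20 mL serum, leave it overnight at 4°C, spin for half an hour at 1,500 × g, and feed the sterile-filtered supernatant at 5%. I can't assume this suits dog cells, so I'll compare four-day cell counts with untreated serum.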